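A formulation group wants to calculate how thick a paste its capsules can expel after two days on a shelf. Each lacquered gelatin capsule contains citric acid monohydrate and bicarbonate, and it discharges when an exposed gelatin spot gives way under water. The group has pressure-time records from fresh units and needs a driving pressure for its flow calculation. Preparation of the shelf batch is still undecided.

As a sketch, let pressure rise at rate r after lag L, so P = r(t − L). Wet gelatin probably weakens, so let its strength be S − kt. Equating these gives a burst pressure of r(S − kL)/(r + k).

Drying the acid for storage removes water that drives the reaction. A smaller r or longer L lowers the result, in practice by roughly 60%. Therefore keep the monohydrate, and fill and foil-pack at 15–19% relative humidity. If drying is unavoidable, reduce k by protecting the outlet during pressurization. Measure stored capsules before calculating flow.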